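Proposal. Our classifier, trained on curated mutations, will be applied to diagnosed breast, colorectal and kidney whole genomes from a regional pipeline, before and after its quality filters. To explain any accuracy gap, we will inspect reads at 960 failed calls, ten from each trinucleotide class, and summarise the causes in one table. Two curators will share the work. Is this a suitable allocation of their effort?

Review. Equal quotas give every category the same voice, however much harm it does. Yet damage from a repeatable process can be highly concentrated, probably because an error that is common to all samples biases a model while scattered ones largely leave the signal intact.

A false substitution confined to one class would supply only ten of your 960 entries, even if it caused most of the misclassification. The table would suggest diffuse noise by design.

Removing one context-specific artefact can recover something like four-fifths of such a gap. How often this holds is unknown, so find out before assigning the curators. Rank classes by their excess among failed calls relative to passing and training calls of the same tumour type. Favour those raised in all three cancers, and examine them for single-base repeats. With the model fixed, remove each candidate's failed calls and rescore. Verify the leader in held-out tumours against an equally large removal from other classes. If it dominates, spend most of the read inspection there.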